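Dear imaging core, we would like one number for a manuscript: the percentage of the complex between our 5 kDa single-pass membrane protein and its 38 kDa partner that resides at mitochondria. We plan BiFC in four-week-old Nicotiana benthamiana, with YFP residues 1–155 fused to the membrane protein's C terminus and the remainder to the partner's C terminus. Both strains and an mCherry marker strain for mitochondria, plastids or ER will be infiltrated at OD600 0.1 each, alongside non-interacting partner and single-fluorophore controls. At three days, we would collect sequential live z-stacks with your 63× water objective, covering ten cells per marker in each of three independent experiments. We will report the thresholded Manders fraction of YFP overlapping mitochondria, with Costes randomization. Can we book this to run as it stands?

The imaging itself looks reasonable to me. Sequential acquisition and single-fluorophore controls address bleed-through, the three markers help distinguish neighboring compartments, and three independent experiments provide real replication. Mitochondrial movement can lower overlap, but ordinary line switching handles that. BiFC can trap chance encounters, though the modest inoculum and non-interacting control go some way toward addressing it.

All of that tells me where the tagged complex is, so I need to ask whether the tagged protein goes where the native one does. At 5 kDa it has about 45 residues, of which roughly 20 span the membrane. Wherever that span lies, no more than about 25 residues can follow it. A ribosome's exit tunnel holds around 30 to 40, so translation should end before the span has fully emerged, and the native protein is presumably targeted after release, as tail-anchored proteins are.

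Adding 155 residues to the C terminus changes that. The span now emerges during translation, where signal recognition particle could capture it and send it to the ER. The tag could also obstruct insertion if that end normally crosses the membrane. Mistargeting isn't certain, but any misplaced protein that meets its partner could be locked there by essentially irreversible YFP assembly. I would then get a reproducible Manders fraction, passing Costes randomization, that describes the construct. The ER marker would show ER signal without telling me whether it belonged there.

The cheapest informative comparison is to move the same fragment to the N terminus, preserving the native C terminus. Agreement would be reassuring. Disagreement would mean the percentage depends on the tag, and absent signal would be inconclusive because the fragments might face opposite sides of the membrane.

I'm fairly confident this risk warrants holding the full booking. I would book one short session comparing both orientations against the mitochondrial and ER markers, and proceed if their distributions agree, reporting the result as the percentage of BiFC signal overlapping mitochondria.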